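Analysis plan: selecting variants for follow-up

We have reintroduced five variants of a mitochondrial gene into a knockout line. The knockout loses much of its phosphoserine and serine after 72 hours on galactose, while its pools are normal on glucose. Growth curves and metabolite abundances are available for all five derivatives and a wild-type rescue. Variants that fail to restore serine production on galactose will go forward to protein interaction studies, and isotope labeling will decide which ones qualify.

Classification will rest on spiking [U-¹³C₆]glucose into the existing galactose medium at 72 hours and extracting 10 and 30 minutes later. Labeled glutamine would leave 3-phosphoglycerate too weakly labeled to separate variants. Glucose labels it well, and an established block can survive such brief exposure.

We will calculate M+3/(sum of M+0 through M+3) after natural-abundance correction. Variants advance if 3-phosphoglycerate labeling is substantial and matches the wild-type rescue while phosphoserine and serine labeling is lower. Because validation is limited, the knockout must show this pattern, and unpulsed pools must agree.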